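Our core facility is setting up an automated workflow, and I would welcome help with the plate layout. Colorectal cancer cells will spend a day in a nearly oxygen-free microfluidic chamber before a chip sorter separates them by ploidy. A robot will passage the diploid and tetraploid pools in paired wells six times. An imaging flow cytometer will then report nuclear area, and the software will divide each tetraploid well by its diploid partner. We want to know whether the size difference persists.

Reserve wells for diploids and tetraploids from a chamber run at normal oxygen, and make those diploids the software's reference. Your present ratio could approach one either because tetraploid nuclei shrink or because their partners enlarge.

Such enlargement occurs in one Ewing sarcoma line. Its diploids leave a post-hypoxia sort with normal nuclei and have large, tetraploid-like ones 6–10 passages on, although never-hypoxic diploids are stable. Why this happens is unresolved, and you will need to see whether it extends to colorectal cells.

Sort both chambers with a DNA dye plus a cell cycle reporter, and have the robot keep all four pools at matching passages. Schedule two cytometer runs with identical settings, one directly after sorting and one at passage six, each including parental cells. Export the actual areas as well as ratios, so that you can follow every pool from its own starting point.

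Should both diploid pools shift, troubleshoot the culture, sorter and imaging. Should only the exposed one enlarge, check its DNA content and remove its control designation. Build the plate around all four pools.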